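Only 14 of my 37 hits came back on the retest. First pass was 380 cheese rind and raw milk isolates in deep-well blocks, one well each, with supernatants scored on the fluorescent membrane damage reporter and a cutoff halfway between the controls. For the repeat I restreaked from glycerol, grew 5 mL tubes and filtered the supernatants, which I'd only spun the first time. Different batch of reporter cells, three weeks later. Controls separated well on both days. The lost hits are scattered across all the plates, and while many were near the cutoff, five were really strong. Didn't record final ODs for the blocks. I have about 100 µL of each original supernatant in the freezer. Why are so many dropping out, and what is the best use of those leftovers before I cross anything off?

Most of the dropouts are probably borderline hits that got lucky in a single well, which is normal for a primary screen. The five strong ones deserve a closer look, and I'd consider these causes in order:

1. Production changed in the tubes. Aeration, growth phase and final pH all affect bacteriocin yield, so regrow in blocks and sample at about 8, 24 and 48 hours, recording OD and pH.
2. Filtering removed the activity. Peptides stick to membranes, so use low-binding PVDF or PES and discard the first drops.
3. Acid or carried-over cells caused the first signal. Matching the pH to your assay buffer and spinning twice should largely remove it. If your reporter is pHluorin, acidic, lactate-rich samples can erase its two excitation peaks despite the buffer, faking or hiding a hit, so look for dim wells in both days' raw counts. In future, trust the ratio only if the reading at 440 nm excitation is below the mean of those at 400 and 480 nm.
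4. Restreaking lost the producer, through a mixed stock or plasmid loss. Test eight or so colonies plus a sweep from the glycerol.

The new reporter batch could also be less sensitive, which a saturating control would hide, so include a dilution series of your positive control from now on.

Spend the leftovers on one side-by-side plate, once you have fresh block and tube supernatants ready. Take the five strong dropouts, two confirmed hits as freezing controls and two negatives. Thaw once, spin hard and check the pH with 2 µL on narrow-range paper. Bring acidic samples, old and fresh, to the assay pH with a minimal volume of NaOH. Run each at the original concentration, scaling down to about 25 µL per duplicate if your reader allows, and save the rest for a proteinase K test. Use only fresh material to compare spun, filtered and pH-adjusted portions.

If old and fresh block samples work but spun tube samples don't, it's the growth conditions. If only filtered portions fail, it's adsorption or cells, and activity surviving ten minutes at 80 °C favours a peptide. If only unadjusted portions work, suspect acid. If only the original works, look for a lost producer. If nothing works but the freezing controls do, the first result was probably false.

Carry on with the 14 meanwhile, and cross off borderline isolates that fail again with pH-matched supernatants from triplicate block cultures.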